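Why would an ingredient added to help a reaction take away its signal? To count DNA breaks, microscopists have an enzyme add fluorescent nucleotides to each broken end. Natural nucleotides, included as spacers, are probably added much faster, so some ends receive no dye and go uncounted.

The CRISPR enzyme Cas12a suffers a related loss. It finds its target more slowly amid unrelated DNA, probably because it lingers at partial matches. In both cases, a supposed bystander seems to occupy something that the intended partner needs.

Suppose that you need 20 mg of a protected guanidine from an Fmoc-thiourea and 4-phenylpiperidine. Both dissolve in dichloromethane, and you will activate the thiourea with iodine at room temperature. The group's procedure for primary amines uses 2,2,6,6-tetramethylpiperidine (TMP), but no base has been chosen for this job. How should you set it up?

Iodine generates a limited amount of carbodiimide, which corresponds to the DNA ends or the enzyme. Your piperidine is its intended partner, and TMP, another secondary amine, would be the bystander. Unlike a decoy that eventually releases Cas12a, it forms a stable adduct, so waiting won't recover the yield.

Against a morpholino NH, TMP competes despite its bulk, and its adducts are the major side products. Tertiary N-ethylmorpholine (NEM) forms no stable adduct, and a large excess raises the yield while sparing Fmoc. Your amine may behave similarly, so pilot these starting amounts.

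1. Dissolve 0.11 mmol of amine in 2–4 mL of dry dichloromethane.
2. Add 0.12 mmol of iodine, then 1–2 mmol of NEM.
3. Add 0.10 mmol of thiourea last.
4. Check at 15, 30 and 60 minutes for a neutral mass of thiourea plus amine minus 33.99 Da.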